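When you load horseradish peroxidase (HRP) into hollow DNA origami and quantify it by DNA absorbance, equal concentrations of origami and free enzyme can give very different rates. At pH 5, purified open tubes of one design with four capture strands have about a fifth the maximum rate of equimolar free HRP-oligonucleotide with o-phenylenediamine (oPD). Rates are also much lower with ABTS, and fall furthest in ethanol-containing tetramethylbenzidine (TMB) assays. With these tubes, planning for equal activity would leave you with weak signals and too little material.

Results differ between labs, however. In well-loaded closed cages, HRP can reach roughly ten times the turnover of free enzyme with ABTS at pH 7.5. The reason for the difference is unknown, so check your own construct, whatever its shape or enzyme.

The tubes may simply hold little active HRP, since absorbance also counts empty ones. Alternatively, hindered diffusion or the environment near DNA may slow each enzyme. Michaelis constants change only moderately, so extra substrate is unlikely to close the gap. In such tubes, use four capture strands rather than one. This roughly triples the rate, though the fivefold shortfall remains.

Matching by origami concentration is still right for aliquots of one loaded batch, and for amounts that depend only on tube number, such as gel loading.

If you must order before piloting, a downside scenario is needing five times the free conjugate concentration with oPD and, as a guess, 10–20 times with TMB. These figures reflect one tube design and are not defaults.

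For the pilot, compare three samples on one plate with your intended substrate, matching pH, salts and solvent:

- Run loaded origami at roughly 0.1–40 times the free conjugate concentration, including equal concentration.
- Mix free conjugate with origami lacking capture strands as your reference.
- Take origami lacking capture strands through loading and purification to reveal leftover enzyme. If it is appreciably active, purify your samples again first.

Use blank-corrected initial slopes, in the range where rate is proportional to concentration, to calculate r, the rate per mole of origami divided by the rate per mole of free conjugate. This ratio captures both loading and enzyme speed. The origami concentration you need is the reference concentration divided by r, so matching 2 nM conjugate at r = 0.2 takes 10 nM. Confirm the colour at your intended reading time, allow for repeats and purification losses, and set your quantities from your own measured r.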